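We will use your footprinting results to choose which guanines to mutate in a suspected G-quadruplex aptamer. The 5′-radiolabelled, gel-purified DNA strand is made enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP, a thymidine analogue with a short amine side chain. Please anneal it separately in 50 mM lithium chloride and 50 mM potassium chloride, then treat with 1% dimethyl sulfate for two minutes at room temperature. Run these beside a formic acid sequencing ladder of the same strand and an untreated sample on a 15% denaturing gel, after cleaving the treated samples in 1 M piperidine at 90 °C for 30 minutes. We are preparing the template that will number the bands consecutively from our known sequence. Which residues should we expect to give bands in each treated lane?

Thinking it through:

Dimethyl sulfate methylates guanine at N7, and hot piperidine breaks the strand there. Lithium supports quadruplexes poorly, so essentially all guanines should appear in that lane, while potassium should protect those in tetrads. Formic acid removes purines and gives bands at both adenine and guanine. Ordinary thymine is almost silent in these reactions, but this strand contains none.

The substitute carries an alkene conjugated to the uracil ring and an allylic primary amine. These offer routes to oxidation, addition and alkylation that thymine lacks, and pyrimidines whose ring double bond has been attacked are often cleaved by hot piperidine. The reaction need not be efficient to matter. Footprinting cuts each guanine in only a few percent of molecules, so an analogue that survived 95% intact through 30 minutes at 90 °C could give equally strong bands. These could appear in every treated lane, while the untreated sample, which never meets piperidine, would look clean. Consecutive numbering would then slip at each unexpected band, and the wrong guanines could be mutated.

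The amines might also consume reagent, but 1% dimethyl sulfate is about 100 mM, vastly more than the labelled DNA, so depletion is negligible. Their charge and bulk will make band spacing uneven, but the ladder comes from the same strand and should shift similarly. Weak adenine cleavage and residual folding in lithium could change intensities, though both are ordinary features that a comparison between lanes can accommodate.

Expect guanines in lithium, mainly non-tetrad guanines in potassium, and adenines plus guanines in formic acid, with a real risk of additional bands at aminoallyl-uracil positions in all three. The standard assignments are secure, whereas the extra cleavage is uncertain, perhaps an even chance. Add a piperidine-only sample of the same strand, and mark every analogue position on the template as a possible band, so that numbering follows the matched pattern across lanes before any guanine is chosen for mutation.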